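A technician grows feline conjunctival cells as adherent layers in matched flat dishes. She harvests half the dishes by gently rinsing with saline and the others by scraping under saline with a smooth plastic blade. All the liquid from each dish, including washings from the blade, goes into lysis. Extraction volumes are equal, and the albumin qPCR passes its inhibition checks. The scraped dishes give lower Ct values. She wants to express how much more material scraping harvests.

Let N cells be available. If a fraction c is contacted, d of those detach, r of those are carried away and s of those are released into extraction, the template amount Q is proportional to N × c × d × r × s.

When different devices sample a cat's eye, all four fractions can change. A stiff cervical brush may therefore yield several times less DNA than a small flocked swab, whatever its advantage in d.

In these dishes, the whole surface is accessible and all the liquid is lysed, with no fibrous head to trap cells. Thus c, r and s are close to 1 for both harvests. With N matched, the ratio of Q reduces to the ratio of d, and the ordinary reading holds: scraping detaches more cells.

At threshold, Q × (1 + E)^Ct is constant, where E is amplification efficiency. It follows that Q(scraped)/Q(rinsed) = (1 + E)^(rinsed Ct − scraped Ct). She should insert the mean difference across matched dishes, take E from her standard curve and report that ratio.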